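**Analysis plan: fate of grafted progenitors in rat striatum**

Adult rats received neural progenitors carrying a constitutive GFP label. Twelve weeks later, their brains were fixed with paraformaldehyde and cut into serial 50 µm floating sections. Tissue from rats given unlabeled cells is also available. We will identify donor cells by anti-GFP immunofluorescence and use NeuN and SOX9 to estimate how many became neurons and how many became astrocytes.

A count from routine staining alone could overstate neuronal differentiation. After aldehyde fixation, GFP-expressing astrocytes can stain so weakly that they pass for host cells, even beside vivid donor neurons.

We will therefore validate detection first. Alternate sections from every rat, including unlabeled controls, will spend 15 minutes at 80°C in 0.1 M Tris (pH 8.0) containing 50 mM glycine. They will be cooled and rinsed before blocking, then stained and imaged exactly like their unheated neighbors. Thresholds will come from control tissue given the matching treatment.

Within matched graft regions, we will calculate the GFP-positive share of SOX9 cells and of NeuN cells. If heat increases either share, with controls blank and markers and morphology preserved, all fate estimates will use heated sections. If it adds nothing, routine staining will stand. Each fate will be reported as double-positive cells divided by all GFP-positive cells.

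Support for this precaution is qualitative and comes from mouse brain, so we will assume no correction factor for rat grafts.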